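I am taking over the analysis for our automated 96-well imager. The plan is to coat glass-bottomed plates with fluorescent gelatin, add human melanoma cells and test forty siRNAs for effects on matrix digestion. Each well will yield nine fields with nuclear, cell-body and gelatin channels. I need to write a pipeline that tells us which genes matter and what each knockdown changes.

I should build two masks, one for cells and one for the rest of the field, and count spots in each. A pipeline confined to cell outlines would discard distant spots, and a well total would blend two responses. In one mouse melanoma line, distant spots can respond far more strongly than spots per degrading cell. That is not established in human melanoma, so my first plate must check for them.

I need equal, sparse seeding, one incubation time and some coated wells without cells. My output columns will be percentage of cells with underlying spots, underlying spots divided by degrading cells, and outside spots divided by cell-free area. That denominator matters because knockdowns may leave different amounts of gelatin exposed.

I cannot call a distant-spot hit a secretion gene. Vesicle-borne protease is possible, but so are footprints. Hits will first need live tracking on the same coating, plus zymography and immunoblots of serum-free conditioned medium loaded by cell count.

If outside spots exceed the empty wells, I will rank genes separately for each compartment.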